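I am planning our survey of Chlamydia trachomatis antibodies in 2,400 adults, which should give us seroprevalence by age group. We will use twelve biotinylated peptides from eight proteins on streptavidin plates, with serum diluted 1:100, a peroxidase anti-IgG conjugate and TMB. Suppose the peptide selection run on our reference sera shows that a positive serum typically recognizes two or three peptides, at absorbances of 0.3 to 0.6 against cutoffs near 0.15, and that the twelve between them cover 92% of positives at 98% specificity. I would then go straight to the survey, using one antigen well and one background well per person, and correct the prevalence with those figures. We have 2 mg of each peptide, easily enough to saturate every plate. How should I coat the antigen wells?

What does one antigen well require? All twelve peptides must share it, so my starting point is an equimolar pool. Would some attach much better than others? Their common biotin anchor should limit that, provided I mix them before they meet the plate. Antibodies against streptavidin should be accounted for by the background well.

Does saturation give me the same surface as in the selection run? Assuming that run used one peptide per well, it does not. Each peptide now gets about a twelfth of the sites, and adding more peptide cannot create more streptavidin.

Could that matter? A typical positive serum recognizes only two or three peptides. If signal scales with density, the pool gives roughly 2 × 0.3 / 12 = 0.05 to 3 × 0.6 / 12 = 0.15, ignoring background. Typical positives would then sit at or below the old cutoff.

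Might the loss be smaller? Yes, if antibody was limiting and peptide was in large excess. But modest absorbances do not establish that, and wider spacing could also weaken bivalent IgG binding.

Wouldn't the prevalence correction rescue me? No, because 92% and 98% describe separately tested peptides. I could get clean plates and still underestimate prevalence, perhaps unevenly by age if older infections leave weaker responses.

Can I avoid the competition? Splitting the pool would help but breaks the two-well design. Higher-capacity plates preserve it, although they may raise background.

So I would coat high-capacity streptavidin plates with a premixed equimolar pool, with total peptide about twice the stated capacity, then wash and block, treating background wells identically without peptide. Before using any survey sera, I would rerun the positive and negative reference sera, including weak positives, in exactly that format and derive a new cutoff, sensitivity and specificity. I am fairly sure pooling will weaken signals, though results for small pools differ between labs, and I am unsure how much the extra capacity will recover. If that run separates the groups poorly, I would accept extra wells with smaller pools.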